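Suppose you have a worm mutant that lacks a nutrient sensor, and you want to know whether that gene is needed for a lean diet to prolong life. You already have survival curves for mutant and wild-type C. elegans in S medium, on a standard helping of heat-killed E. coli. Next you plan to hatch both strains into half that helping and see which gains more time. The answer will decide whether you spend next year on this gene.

Let both strains reach adulthood on the helping you know works, and only then wash them and cut the food. Why wait? Larvae can cope with live bacteria diluted dozens of times, but with heated bacteria a single halving may send them into dauer arrest. If your strains arrest differently, you could mistake a developmental gene for a longevity gene. Now, that halving figure is only loosely supported. So if you need to start at hatching, watch each strain on the reduced food for a week first, and proceed only if almost all become adults.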